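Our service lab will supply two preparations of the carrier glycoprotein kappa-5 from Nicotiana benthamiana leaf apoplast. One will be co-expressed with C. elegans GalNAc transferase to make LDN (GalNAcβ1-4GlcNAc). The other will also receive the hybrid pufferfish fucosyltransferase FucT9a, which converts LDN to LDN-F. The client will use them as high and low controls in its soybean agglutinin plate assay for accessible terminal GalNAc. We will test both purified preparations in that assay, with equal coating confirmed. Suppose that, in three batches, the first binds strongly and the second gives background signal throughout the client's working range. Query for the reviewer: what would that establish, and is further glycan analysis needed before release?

It helps to begin with what makes a lectin control useful. Soybean agglutinin binds exposed terminal GalNAc, so a high control must present something it can bind, and a low control should present very little on an otherwise similar protein. Here the carrier is the same in both. LDN ends in GalNAc, and adding fucose to the neighbouring GlcNAc is expected to hinder recognition, even though the GalNAc remains in place.

Now consider how the contrast might mislead us. A blank well could simply hold less protein, but equal coating has been confirmed. A difference might appear at only one concentration, but the low preparation stays at background across the working range. One lucky infiltration is also an unlikely explanation when three batches agree.

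The chemistry is less certain. Background signal could mean efficient conversion to LDN-F, but it could also reflect less LDN being made, or plant hexosaminidases trimming GalNAc away. The lectin cannot separate these explanations. That would matter if the client wanted a defined LDN-F standard. However, each leaves little accessible GalNAc, which is exactly what the low control is for. Soybean agglutinin can also bind galactose, but it prefers GalNAc, and galactose common to both preparations should have given signal in both.

Finally, ask whether your test stands in fairly for the intended use. In this case it is the very assay the client will run, performed on the purified materials they will receive. Mass spectrometry would describe the glycans more fully without changing whether these controls do their job.

The result would establish, with good confidence, that the preparations are reproducible high and low controls for soybean agglutinin binding over the client's working range. Release them without further glycan analysis. Describe them by that performance, without claiming verified or complete conversion to LDN-F.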